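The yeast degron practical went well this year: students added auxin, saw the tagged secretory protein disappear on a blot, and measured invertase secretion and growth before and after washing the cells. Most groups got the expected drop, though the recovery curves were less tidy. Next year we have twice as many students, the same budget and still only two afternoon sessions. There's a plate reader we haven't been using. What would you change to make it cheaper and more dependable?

I'd move invertase and growth onto the plate reader, shrink the blot to one shared gel and have staff prepare the recovery cultures. That cuts the expensive consumables while making the weakest part more consistent.

The untidy recovery probably reflects uneven washing, cell loss and the time needed to remake the protein. Wash one batch three times in warm auxin-free medium, then resuspend to a set OD. Keep an aliquot in auxin after the same washes as the no-recovery control.

- In session one, give groups of three or four log-phase cells from a common culture. Keep the auxin dose and timing that worked, then induce invertase in 0.05 to 0.1% glucose for about an hour. Students collect samples and start an overnight growth run at 30°C with shaking, using 200 µl per well at a starting OD600 of about 0.05.
- Between sessions, staff run the blot and collect recovery samples at roughly 0, 1, 2 and 4 hours, giving each the same induction. Stop secretion with ice-cold 10 mM azide and wash the cells, with staff handling the azide stock.
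- In session two, students assay invertase in triplicate and interpret the blot and pooled growth curves. A glucose oxidase and peroxidase assay scales down well, provided the cells are washed free of glucose. Include glucose standards and a no-sucrose blank.

Have them report external activity from intact cells as a fraction of total activity in a permeabilised aliquot, which corrects for cell loss. Invertase already in the wall persists, so keep cells in 2% glucose until induction. Include vehicle and an untagged strain with auxin as shared controls.

Rehearse once to find the linear assay range and confirm that samples survive storage between sessions, and save those data for any group whose run fails. If the reader can't heat and shake, tenfold spot dilutions on plates with and without auxin are a cheap, dependable growth assay.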